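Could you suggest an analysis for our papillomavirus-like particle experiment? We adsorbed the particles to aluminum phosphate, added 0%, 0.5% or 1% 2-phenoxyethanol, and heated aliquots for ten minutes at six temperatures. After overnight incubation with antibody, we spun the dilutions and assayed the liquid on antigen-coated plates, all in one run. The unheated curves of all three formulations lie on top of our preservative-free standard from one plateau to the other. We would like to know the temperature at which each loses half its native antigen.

Your usual standard will serve for all three formulations. Separate references become necessary when a preservative carried over in the liquid distorts the readout. Thimerosal can do this, pulling down the upper plateau and altering the steepness even in unheated material, probably through an effect on the plate coating or antibody. Your unheated curves coincide across the whole range, so that distortion is absent and sharing parameters is justified.

First, describe the standard's optical density with OD = bottom + (top − bottom)/(1 + (x/EC50)^slope), using nominal antigen concentration for x.

Next, carry its top, bottom and slope into every heated sample's fit, letting only EC50 vary. Inspect the residuals, and apply your normal limits of 80–120% recovery for known dilutions and at most 20% relative standard deviation.

Finally, compute percent remaining as 100 × standard EC50/sample EC50, plot it against temperature and interpolate where each formulation crosses 50%. Flag values below your quantification limit. Keep the three formulations together in any repeat, since that crossing can move by a few degrees from day to day.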